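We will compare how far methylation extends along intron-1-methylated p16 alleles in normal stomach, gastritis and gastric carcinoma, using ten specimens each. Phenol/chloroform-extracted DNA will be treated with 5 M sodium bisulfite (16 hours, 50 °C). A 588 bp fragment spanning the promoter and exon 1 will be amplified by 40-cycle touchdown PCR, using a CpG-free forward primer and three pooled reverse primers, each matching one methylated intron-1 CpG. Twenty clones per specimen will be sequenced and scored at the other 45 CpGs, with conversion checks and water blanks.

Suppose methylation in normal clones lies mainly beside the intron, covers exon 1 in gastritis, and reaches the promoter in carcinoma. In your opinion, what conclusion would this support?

My first thought is that the reverse primers select molecules already methylated in intron 1, so the clones cannot represent all p16 alleles. But those molecules are the stated subject of the comparison. The forward primer is indifferent to methylation, the 45 scored CpGs lie outside the selecting sites, and the same pool is used for every tissue. To create this pattern, selection would have to favour short methylated tracts in normal stomach and long ones in carcinoma from similar starting populations, and I see no plausible reason for that.

I am more attentive to template numbers. Sixteen hours in bisulfite fragments DNA, 588 bp is a long target, and methylated alleles may be scarce in normal tissue. After 40 cycles, twenty clones could descend from only a few molecules. That would make individual profiles noisy, but it would hardly produce an ordered difference across ten specimens per group. I would note identical clones and summarize by specimen. Incomplete conversion could mimic longer tracts, but it would also leave non-CpG cytosines, which the conversion checks would reveal.

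I would conclude that, among intron-1-methylated p16 alleles, methylation extends progressively farther upstream from normal stomach through gastritis to carcinoma, covering exon 1 and then reaching the promoter. That supports a model of spreading from the intronic region during gastric carcinogenesis, particularly if individual clones show continuous tracts. Because these are snapshots of different specimens, spreading over time remains an inference, and the design does not measure how common such alleles are or whether others become methylated by another route. Within the population you set out to study, I think the comparison stands.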